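Closed buds surround the anthers of an Arabidopsis plant. When a mutant is sterile for lack of jasmonate hormone, spraying on even the known active form can fail to restore fertility, possibly because it never gets inside.

Gently isolated leaf hairs likewise stay pale after a brief dip in pectin stain, although they contain pectin. Their undamaged walls probably admit the dye slowly. Either negative may tell us only that delivery failed.

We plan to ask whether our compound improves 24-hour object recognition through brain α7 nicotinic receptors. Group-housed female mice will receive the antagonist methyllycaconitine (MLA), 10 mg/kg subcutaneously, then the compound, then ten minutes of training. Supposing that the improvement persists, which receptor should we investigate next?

Here too, something applied outside an enclosure must work within it. MLA corresponds to the spray or stain, and the blood–brain barrier to the bud or wall. Moving on could mean abandoning the right receptor.

This dose may occupy only about a sixth of brain α7 receptors, leaving a negative inconclusive. Waiting cures pale hairs, but cannot be assumed to help with a drug that the body is clearing. Since MLA works in some laboratories, check your blockade and retest α7.

1. Confirm in vitro that NS-6740 inhibits your compound's α7 currents.
2. Measure both blockers' brain occupancy. NS-6740 can reach about 98% at 10 mg/kg subcutaneously.
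3. If confirmed, inject it ten minutes before a low effective compound dose, forty minutes before training.
4. Include blocker-only and known-agonist controls.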